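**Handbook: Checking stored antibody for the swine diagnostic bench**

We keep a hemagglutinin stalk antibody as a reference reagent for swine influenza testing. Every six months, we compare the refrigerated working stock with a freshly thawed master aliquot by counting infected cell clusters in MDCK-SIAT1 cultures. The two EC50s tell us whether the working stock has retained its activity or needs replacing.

1. **Plan enough antibody for the overlay.** Stalk antibodies can act largely by restricting spread. Supplying them only with the inoculum can make sound stock appear around ten times weaker.
2. **Infect confluent 24-well monolayers for one hour at 37°C.** Target 30 to 60 foci so that clusters stay separate.
3. **Exchange the inoculum for 0.5% Avicel containing full-strength antibody dilutions.** This maintains exposure while clusters grow. Center eight threefold steps on the continuous-exposure EC50.
4. **Stain nucleoprotein at 16 to 20 hours, and score groups of five or more cells.** This fixed cutoff lets contained infections register as inhibition.
5. **Fit 100 × (1 − treated foci / untreated foci) against log concentration.** Compare the stocks' EC50s under identical, recorded timing and scoring, because both affect potency.
6. **Retain preincubation until shown unnecessary.** Evidence for skipping it is slim and may not extend to swine viruses. Run continuous, overlay-only and washout schedules together in triplicate, taking washout to 100 times the usual EC50. Drop preincubation if overlay-only matches continuous within replicate variation.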